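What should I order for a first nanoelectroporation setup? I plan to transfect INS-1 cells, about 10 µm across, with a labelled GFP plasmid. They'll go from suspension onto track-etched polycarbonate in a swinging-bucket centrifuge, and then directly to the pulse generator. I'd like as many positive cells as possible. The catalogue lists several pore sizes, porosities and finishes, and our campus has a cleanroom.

Best answer: Start from the fact that you're using an interface as soon as you've made it. It's easy to think that enough force will seat anything on anything. But whether the edges close also depends on attraction between the materials, and a rushed procedure leaves slow attachment no chance to help.

For you, the edges are where each cell meets the rims of the pores. If those stay open, the pulse and the plasmid probably bypass the cell. Order by geometry alone, and you could have a well-covered membrane, hardly any positives, and the false impression that your generator is inadequate.

For INS-1, finish is decisive even after a spin. Expect very little delivery on bare or PVP-coated polycarbonate. Fibronectin doesn't appear to fix this, though the evidence is slim. What does help, dramatically, is alumina, probably because cells adhere and seal to it sooner.

Buy 200 nm pores at about 0.6% porosity, which puts roughly 15 under each cell. Ask the cleanroom for about 12 nm of alumina by atomic layer deposition at 90 °C. Spin about 2,700 cells/mm² at 200g for one minute, and place the membrane on 0.2 mg/ml plasmid in water. Begin with two 40-second trains of 28 V, 200 µs pulses at 40 Hz, with electrodes 0.5 mm apart, and check the label immediately.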